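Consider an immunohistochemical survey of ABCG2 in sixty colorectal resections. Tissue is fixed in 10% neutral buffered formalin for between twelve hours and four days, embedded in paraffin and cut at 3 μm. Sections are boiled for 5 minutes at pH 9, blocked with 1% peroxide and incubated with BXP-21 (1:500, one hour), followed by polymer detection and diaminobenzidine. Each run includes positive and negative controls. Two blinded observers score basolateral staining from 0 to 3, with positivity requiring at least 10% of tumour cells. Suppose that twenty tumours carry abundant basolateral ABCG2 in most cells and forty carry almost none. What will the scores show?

An ABCG2 molecule in one of your tumours first waits in unperfused tissue while formalin diffuses in. Degradation could erase its signal, but it is a fairly stable protein anchored in the membrane. With resections opened and fixed routinely, any loss should be patchy and leave plenty to score.

It then accumulates cross-links for twelve hours to four days, so I would consider whether the longest-fixed specimens lose antibody access. However, after the protein has passed through solvents and wax, boiling at pH 9 reverses much of that masking. Five minutes is fairly brief, but the sections are thin, polymer detection is sensitive, and four days is within the range most epitopes tolerate with retrieval. To become negative, a tumour with abundant protein in most cells would have to lose visible staining in over 90% of its cells. An occasional slip from 3 to 2 is much more plausible.

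You should therefore see about twenty positive tumours, mostly scoring 2 or 3, and about forty negative ones, with absent or trace basolateral staining below the cutoff. The protein remains where it was fixed, and this spread of fixation times is unlikely to blur the two groups.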